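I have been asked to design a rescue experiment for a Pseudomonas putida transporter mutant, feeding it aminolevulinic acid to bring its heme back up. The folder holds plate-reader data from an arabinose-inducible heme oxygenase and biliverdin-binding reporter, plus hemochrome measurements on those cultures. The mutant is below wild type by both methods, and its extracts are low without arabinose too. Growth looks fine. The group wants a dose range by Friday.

Every culture in this folder carries the gene for an added heme-destroying enzyme, including those without arabinose. A leaky promoter could supply enough oxygenase to disturb the two strains differently without slowing growth. The hemochrome assay would faithfully report those altered cells. So I don't yet know that there is a shortage to rescue. The deletion alone might even raise heme.

Before choosing doses, I'll grow both strains induced, uninduced and with empty vector, using the same medium, heme supply and harvest time. I'll measure heme chemically per biomass and calculate R = mutant/wild type for each condition. Biological replicates will give me a confidence interval for log(R with sensor) − log(R with empty vector). A clear departure from zero means the phenotype depends on the construct.

I'll confirm the empty-vector ratio by both hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Evidence for outright reversal is thin, so the deficit may well survive. If both assays show it, I'll titrate the precursor in sensor-free cells. Otherwise the rescue waits.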